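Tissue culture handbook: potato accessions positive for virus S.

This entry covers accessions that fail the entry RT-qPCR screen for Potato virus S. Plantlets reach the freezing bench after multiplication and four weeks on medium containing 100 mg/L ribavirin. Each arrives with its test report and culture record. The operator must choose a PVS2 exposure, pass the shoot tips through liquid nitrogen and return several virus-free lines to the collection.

Most operators would choose an ordinary 60-minute exposure, and that is correct here. Extending PVS2 until just a few percent of tips regrow is reserved for stubborn viruses that freezing must remove unaided. These plantlets have already received ribavirin, so that sacrifice is unnecessary.

1. Condition 1 mm apical tips with 0.3 M sucrose for 24 hours and 0.7 M for 16 hours, which helps them tolerate dehydration.
2. Apply PVS2 for 60 minutes at 22°C to protect the meristem from ice.
3. Immerse the tips on foil in liquid nitrogen for an hour to kill older, infected cells.
4. Thaw in 1.2 M sucrose preheated to 40°C, then allow 20 minutes at room temperature to draw out the PVS2.
5. Use 0.6 M sucrose overnight, then recovery medium with a dark first week, to limit stress. Cut spare tips, since roughly one in five may regrow, although most of those should be clean.
6. Check every line by RT-qPCR at three months, and recheck negatives after three greenhouse months, because residual virus can rebound.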